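Cytometrists naturally assume that signal which vanishes when an antibody is omitted marks that antibody's target. In dendritic cell cultures grown from human progenitors, however, CD303 antibodies also stain cells with hardly any CD303, probably through a receptor that grips the antibody's stem. Leaving a reagent out removes its unintended actions along with its intended one, so the two cannot be separated.

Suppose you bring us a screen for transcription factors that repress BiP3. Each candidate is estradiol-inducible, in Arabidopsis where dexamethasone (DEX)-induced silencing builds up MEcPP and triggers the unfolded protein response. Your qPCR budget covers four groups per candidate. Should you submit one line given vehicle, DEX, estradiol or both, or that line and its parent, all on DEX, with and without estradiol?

In the first layout, withholding estradiol resembles withholding the antibody: the candidate disappears, and so does anything else the hormone does. Here those other actions matter. Although the evidence is limited, estradiol can weaken BiP3 and spliced bZIP60 induction in the parent itself, with silencing and MEcPP intact. Your whole list could score as repressors and still pass routine checks.

A cytometrist can block the unwanted binding, but estradiol's mechanism is unknown, so its contribution must be measured. We recommend the second layout from your first submission, even at the cost of unstressed baselines. Treat all four groups together, and call a hit only when a two-way ANOVA on log2 expression shows a genotype × estradiol interaction, with a steeper fall in the candidate line.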